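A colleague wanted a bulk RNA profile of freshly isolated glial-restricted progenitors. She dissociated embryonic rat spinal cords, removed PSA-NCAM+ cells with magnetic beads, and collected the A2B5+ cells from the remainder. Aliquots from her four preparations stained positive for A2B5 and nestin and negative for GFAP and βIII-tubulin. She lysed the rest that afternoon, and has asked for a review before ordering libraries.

Her preparation suits her question, and she should order the libraries.

The thing to consider with this sort is whether neurons share the selected surface phenotype. In E15 rat dorsal telencephalon they do, and roughly four fifths of the collected cells are postmitotic neurons. Another column cannot separate them from progenitors. That tissue calls for about a week on fibronectin/laminin in serum-free medium with bFGF, including two passages, during which neurons die or fail to reattach.

Her cells, however, came from spinal cord, and the fresh aliquots lacked βIII-tubulin. There is no detectable neuronal population to remove. A week of growth would cost time and could alter the very expression profile she wants to capture.

She should check RNA integrity as usual, prepare the four libraries together, and describe the samples as freshly sorted. Her methods should also state how many stained cells she scored, since zero positives among 300 places neuronal contamination below about 1% with 95% confidence. If she changes region, age or species, she should repeat the stain.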